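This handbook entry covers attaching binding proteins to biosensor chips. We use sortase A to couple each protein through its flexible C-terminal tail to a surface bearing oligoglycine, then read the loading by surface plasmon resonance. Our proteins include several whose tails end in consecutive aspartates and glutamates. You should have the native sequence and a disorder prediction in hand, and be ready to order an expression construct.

1. Read the five residues preceding the recognition motif. An acidic cluster there can slow coupling even when the tail is disordered.
2. If you find one, separate it from the motif with one glycine. This changes the protein minimally, but allow hours at room temperature.
3. For unstable proteins, use a ten-residue glycine-serine spacer, which can finish in roughly half an hour in solution with abundant partner.
4. Measure loading over time on a test surface, because these timings rest on limited solution evidence and chips may be slower.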